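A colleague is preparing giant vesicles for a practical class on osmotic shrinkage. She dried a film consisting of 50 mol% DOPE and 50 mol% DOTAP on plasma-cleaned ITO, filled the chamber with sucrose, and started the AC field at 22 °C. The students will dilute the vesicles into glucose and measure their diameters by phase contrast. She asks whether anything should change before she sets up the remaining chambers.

Carry on at 22 °C. Swelling near 3 °C is called for when DOPE/DOTAP also carries about 5 mol% aromatic dye, which promotes nonlamellar connections at room temperature and probably keeps the layers from parting. Her film contains only the two lipids, and that equimolar blend stays lamellar from 4 to 60 °C, so the reason for chilling is absent. She should harvest the first chamber as usual, confirm that vesicles settle in osmotically matched glucose, and prepare the others in the same way.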